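The acceptor dye brightens, but the donor doesn't dim. According to my reading, that betrays protein stuck to the tiny metal wells used in single-molecule binding assays. Real binding draws energy from a donor on the anchored target, so demanding both changes weeds out false events.

I also read about pulsing RNA into vesicles captured on beads. RNA adheres to the beads, partly withstands washing and nuclease, and is counted as cargo unless carrier RNA gets there first. Both times, something meant only to hold the experiment collects the molecule being measured.

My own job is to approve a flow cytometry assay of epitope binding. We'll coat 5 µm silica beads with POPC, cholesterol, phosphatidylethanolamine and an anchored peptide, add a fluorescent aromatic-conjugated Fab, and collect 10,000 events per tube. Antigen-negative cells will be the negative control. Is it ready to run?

My holder is the lipid coating, with ample area for weak contacts, and the control never tests it. Fab lodged there would pass for epitope binding. I have no donor signal to sort true from false, so I must prevent sticking, as the RNA workers do.

On giant vesicles, these conjugates can bind without epitope, aided by cholesterol and phosphatidylethanolamine, while antigen-negative cells stay dark, probably behind their glycocalyx. About 3 mol% DSPE-PEG2000 corrects that. For coated beads I can only suspect the same, so approval waits for a test. I'll make peptide-free beads with 0 to 5 mol% and look for the lowest level where conjugate and unmodified Fab read alike. At that level, the intact epitope should give signal and a nonbinding alanine mutant should give none.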